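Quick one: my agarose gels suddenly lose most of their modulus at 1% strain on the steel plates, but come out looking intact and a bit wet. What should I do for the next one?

Use rougher plates, because this sounds like slip on water released by the gel. Agarose normally survives 1% strain.

1. Fit serrated plates, or stick waterproof sandpaper of about 120 to 240 grit to both faces and rezero the gap.
2. Load the solution hot onto plates at about 60 °C so it sets into the texture.
3. Once it starts setting, hold the normal force near 0.1 N so the gap follows shrinkage without squeezing out water. Use a solvent trap.
4. Wait for the modulus to level off, then sweep from 0.01% strain.

If the drop moves to higher strain, slip was responsible. If it persists, compare two gaps, since true yielding shouldn't depend on thickness. For precast discs, blot the faces and attach them with a little cyanoacrylate.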